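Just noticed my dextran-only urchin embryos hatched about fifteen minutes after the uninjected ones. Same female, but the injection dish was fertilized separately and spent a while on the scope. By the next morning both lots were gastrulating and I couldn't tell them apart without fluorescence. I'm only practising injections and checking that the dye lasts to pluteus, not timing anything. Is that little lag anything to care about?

No, that's nothing to worry about. The dishes were fertilized separately, and a spell at a different temperature on the scope can easily shift hatching by fifteen minutes. Embryos within one dish often hatch over a longer spread than that, and both lots gastrulating alike is a good sign that your injections are gentle enough.

Carry on to pluteus as planned. Keep the cultures uncrowded and mostly in the dark, and make the fluorescence checks brief so that you don't bleach the dye. Some dimming as the larvae grow is normal. Have an uninjected larva alongside when you look, since pigment cells and any algae in the gut can fluoresce on their own.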